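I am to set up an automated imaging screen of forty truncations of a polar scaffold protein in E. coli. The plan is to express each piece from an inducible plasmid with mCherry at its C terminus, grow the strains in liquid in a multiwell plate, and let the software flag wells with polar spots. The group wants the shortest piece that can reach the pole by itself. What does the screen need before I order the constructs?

A quick ranking of the red wells could crown a piece that only reaches the pole with help from its tag. TlsN, the nine-residue N-terminal peptide of Tls, would be just such a hit. Expressed from a plasmid in liquid-grown E. coli, it makes polar foci with nominally monomeric mCherry and almost none with monomeric superfolder GFP (sfGFP). Whether pieces of our scaffold do this is unsettled, but spot-finding software couldn't tell me, so I'll start by building a tag comparison into the plate.

1. The deciding construct for every candidate will be a fusion to monomeric sfGFP, with arginine at position 206. This matters more than any imaging setting.
2. The neighboring wells get the same piece on two dimerizing sfGFP variants, one with R206A and one with N149Y. Either change restores TlsN foci. Linker, vector and induction stay identical.
3. Every plate gets full-length scaffold on monomeric sfGFP. I'll have the software report the fraction of cells with foci, using growth conditions in which that control localizes.
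4. Each tag gets a well by itself, where it must stay diffuse. Before crediting a difference to dimerization, I'll blot the fusions to confirm that they are intact and about equally abundant.
5. The finalists get a separate functional assay, since a spot doesn't show that a piece does the scaffold's job.

Could I save wells by validating red hits with point mutants instead? No. TlsN-mCherry loses its foci with R4D or glycine replacement and keeps them with R4K, yet it still depends on the tag. Such controls establish only that the peptide is needed.

I'll name as the winner the shortest piece that localizes on monomeric sfGFP. Pieces that fail there but localize on both dimerizing variants go in a separate column headed "sufficient when dimerized."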